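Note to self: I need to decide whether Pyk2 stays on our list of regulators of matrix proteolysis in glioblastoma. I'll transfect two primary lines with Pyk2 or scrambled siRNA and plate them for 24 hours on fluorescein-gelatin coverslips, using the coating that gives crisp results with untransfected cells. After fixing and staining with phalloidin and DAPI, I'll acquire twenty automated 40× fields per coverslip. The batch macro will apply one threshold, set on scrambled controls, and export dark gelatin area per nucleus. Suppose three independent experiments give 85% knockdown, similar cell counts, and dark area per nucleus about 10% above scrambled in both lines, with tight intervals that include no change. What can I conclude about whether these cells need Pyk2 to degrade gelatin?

With 85% knockdown, similar cell counts and tight intervals in two lines, you would have good evidence that dark area does not fall when Pyk2 is depleted. The 10% rise needs no explanation, since the intervals include no change. What remains is whether dark area means the same thing in both groups.

Transfection stress is shared with the scrambled control, and similar counts make a distorted denominator unlikely. One threshold is appropriate if coating and illumination are matched within each experiment. Saturation over 24 hours would matter if cells had cleared most of the gelatin beneath them, but that should be obvious when you set the threshold. Residual Pyk2 or compensation by FAK limits how broadly you can word the conclusion, without invalidating the comparison.

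The harder problem is that Pyk2 also regulates adhesion and the cytoskeleton. Your knockdown cells may grip and pull on the coating differently, and fluorescent gelatin can be dragged aside or peeled away as well as digested. The macro would score all of these as dark pixels. Less proteolysis combined with more tearing could therefore give an unchanged total, and would do so reproducibly.

Crisp results with untransfected cells don't settle this, because they only show that the coating withstands those cells. Nor does a threshold set on scrambled controls tell you what made the holes under depleted cells. Tearing is only a possibility, but nothing in your exported numbers could reveal it. The images probably could, since digestion tends to leave puncta or diffuse patches, whereas pulling leaves gaps edged by bright, bunched gelatin.

For now, conclude that Pyk2 depletion does not reduce gelatin clearance, and keep it on the list pending two checks. Inspect blinded raw fields from both groups alongside phalloidin, and include a broad metalloprotease inhibitor such as GM6001 with both siRNAs. If the holes look digested and the inhibitor removes them similarly in both groups, drop Pyk2 as a requirement in this assay. I think that outcome is more likely than not, but I wouldn't trust the area figure alone to establish it.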